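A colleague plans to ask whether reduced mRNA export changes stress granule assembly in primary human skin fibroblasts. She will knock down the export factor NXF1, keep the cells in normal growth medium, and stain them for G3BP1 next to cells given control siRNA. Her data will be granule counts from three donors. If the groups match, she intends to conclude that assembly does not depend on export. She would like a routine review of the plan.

Matching counts would not support that conclusion, because neither group is being prompted to make granules. In U2OS cells, blocking export reduces granule formation or size, and some splicing inhibitors almost eliminate the response to arsenite. These effects are not established in primary fibroblasts, but her design should be able to detect them.

She should split both siRNA groups, expose half to 0.25 mM arsenite during the final 30 minutes, and stain for G3BP1 and eIF4B. Most stressed control cells must form granules; otherwise the dose needs adjusting first. She should record area and percentage positive at several times after knockdown. A consistent fall shows suppression without explaining it, and should be retested with thapsigargin (1 μM, 1 hour).

Any puncta from knockdown alone need identifying, since G3BP1 also marks noncanonical bodies such as those madrasin induces. That means weighing eIF3b, eIF4B and RPS6 staining together with separate cycloheximide and ISRIB tests, using arsenite granules for reference.

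I recommend proceeding once the two stressed groups have been added.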